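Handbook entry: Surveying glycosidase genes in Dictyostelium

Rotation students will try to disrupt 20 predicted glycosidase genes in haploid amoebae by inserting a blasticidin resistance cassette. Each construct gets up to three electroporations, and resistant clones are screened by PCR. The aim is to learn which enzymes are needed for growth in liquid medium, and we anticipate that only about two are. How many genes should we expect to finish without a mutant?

Plan for more than two, and enter each as undetermined. In Plasmodium falciparum blood stages, disruption by selection-linked integration can fail repeatedly for genes the parasite can spare. In amoebae, treat that as a risk to measure.

1. Include several known dispensable targets, because failure rates cannot be borrowed from another organism.
2. Calculate expected failures as essential genes + (dispensable genes × control failure rate). If your rate were one in five, 2 + (18 × 0.2) would give five or six, mostly dispensable. Counting missing mutants would then nearly triple the essential total.
3. Score a growing clone as dispensable once you confirm that the catalytic region is disrupted and no intact copy remains, since resistance alone proves neither.
4. Retry each failure with a redesigned construct, the original and a control. Success with the redesign but not the original points to the construct, while a failed control points to the procedure.
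5. Send the remaining genes for conditional inactivation, which lets you watch cells after gene loss. Write "essential" only when confirmed inactivation stops them multiplying.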